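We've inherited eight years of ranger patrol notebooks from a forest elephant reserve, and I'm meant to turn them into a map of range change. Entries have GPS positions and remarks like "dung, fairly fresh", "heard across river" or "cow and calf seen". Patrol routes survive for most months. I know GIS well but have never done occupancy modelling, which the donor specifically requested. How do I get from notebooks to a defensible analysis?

I would turn the notebooks into detection histories on a grid, then fit a multi-season occupancy model that accounts for patrol effort. The routes are crucial because they show where rangers looked and found nothing. Try one well-documented year first.

Transcribe one row per observation, keeping date, position, team, evidence type and original wording. Grade each as certain ("cow and calf seen", steaming dung) or uncertain ("dung, fairly fresh"). Use sightings and fresh dung or tracks for the main analysis. Exclude old dung, which may predate the survey period, and records like "heard across river", where the elephant could be in another cell. Ask the rangers what "fairly fresh" meant and whether they always recorded elephant sign.

Start with cells of about 5 by 5 km, treating months as repeat visits within the same three or four month season each year. Score each cell-month as 1 for detected, 0 for patrolled without detection, or NA for unpatrolled or missing its route, and calculate kilometres patrolled. Elephants range well beyond one cell, so report the result as probability of use.

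In R, colext in the unmarked package estimates initial occupancy, colonisation, local extinction and detection. Put log patrol distance on detection, and a few predictors, such as distance to roads and villages, on the rest. If data are sparse, pool into early and late periods. If neighbouring cells are strongly correlated, use stPGOcc in spOccupancy. MacKenzie and colleagues' Occupancy Estimation and Modeling is the standard introduction.

Check fit with mb.gof.test in AICcmodavg, then see whether the trend survives larger cells, using only certain records and restriction to consistently patrolled cells. That last check matters most, because rangers follow elephants and poachers, and shifting patrols can mimic shifting range. If dropping uncertain records changes the trend or leaves too little data, ask a statistician for a model giving dung, tracks and calls their own true and false detection probabilities. It needs enough certain records to tell the two rates apart.

Give the donor maps of early use, late use and change, with uncertainty shown and rarely patrolled areas greyed out. A day of a statistician's time is best spent just after your trial year, before you transcribe the other seven.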